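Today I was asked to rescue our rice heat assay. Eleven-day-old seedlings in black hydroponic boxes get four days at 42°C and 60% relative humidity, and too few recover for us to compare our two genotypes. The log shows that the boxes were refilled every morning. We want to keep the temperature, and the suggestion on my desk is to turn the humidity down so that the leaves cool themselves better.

Deaths like these can arise when leaves spend days losing water faster than roots deliver it, however full the boxes are. Drier air would probably make that worse. I expect more survivors near saturation, despite the lost cooling.

I will heat both genotypes at 60% and near 100% humidity, then count survivors ten days later, shortening the exposure if everything still dies. A genotype gap that narrows in humid air points to water retention, while any remainder suggests other protection. The evidence is narrow, so I will check leaf water content and temperature too.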